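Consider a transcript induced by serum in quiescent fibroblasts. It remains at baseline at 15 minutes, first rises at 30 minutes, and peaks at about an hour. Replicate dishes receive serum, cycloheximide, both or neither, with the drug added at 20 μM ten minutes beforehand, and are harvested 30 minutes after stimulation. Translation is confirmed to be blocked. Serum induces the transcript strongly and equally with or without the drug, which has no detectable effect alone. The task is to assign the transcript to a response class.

Resistance to cycloheximide can mislead when it is measured only well after induction begins. The drug activates stress kinases and prevents feedback repressors from being made, which may allow an initially suppressed transcript to catch up. In this example, the dishes were harvested at 30 minutes, just as the transcript first rose. There has been essentially no interval in which a deficit could develop and then disappear, so the ordinary comparison applies.

First, put the normalized measurements on a linear scale, converting any logarithms or PCR cycle values. Label the untreated mean U, the serum mean S, the drug-only mean C and the combined mean B. Both drug groups should have had the same total exposure.

Second, confirm from the replicates that S significantly exceeds U. This difference is the denominator of the calculation, and a weak induction would make the answer unstable.

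Third, calculate fractional inhibition as 1 − (B − U)/(S − U). Because B and S are about equal here, the result is near zero.

Fourth, repeat the calculation as 1 − (B − C)/(S − U), which treats any effect of the drug as additive. A change of class would need flagging, but C matches U in these dishes and the two answers agree.

Fifth, apply the working cutoffs. Inhibition below 20% from the first rise indicates an immediate early transcript, as does superinduction from that point. Early inhibition of 20–80% indicates probable second phase. Inhibition above 80%, without an effect of the drug alone, indicates clear second phase. These boundaries are conventions, so inspect replicate scatter whenever a value lies close to one.

This transcript falls comfortably in the first class. Report it as immediate early in serum-stimulated fibroblasts, stating the harvest time and the drug concentration. Its induction begins without new protein synthesis, and the existing samples are sufficient to say so.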